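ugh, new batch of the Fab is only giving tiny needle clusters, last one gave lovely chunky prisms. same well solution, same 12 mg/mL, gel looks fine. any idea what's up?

My best bet is a small batch difference that gels miss, causing too much nucleation. The quickest rescue is microseeding from your old prisms. Crush one in 50 µL of well solution, make tenfold dilutions, and seed drops at 6 to 8 mg/mL with about 80% of the usual precipitant. If no prisms survive, try seeds from the needles.

The likely causes, in order, are:

- The Fab is more heterogeneous, with different charge variants or ragged hinge cleavage, especially if it's papain-digested. Compare batches by intact mass or IEF, then polish by cation exchange around pH 5 with a shallow salt gradient.
- A little aggregate is seeding the needles. Check by DLS or gel filtration, use the fresh monomer peak, and spin hard before setting drops.
- The protein buffer or true concentration differs. Remeasure A280 and dialyse into exactly the old buffer.
- The well solution has changed through PEG ageing or evaporation. Check its pH and make it fresh.

If you have any old Fab, set both batches side by side with old and fresh well solution. Needles only from the new batch implicate the prep, while needles from both point to the solution or temperature.

If they persist, run a pH versus precipitant grid, or seed into your original screens to find a condition this batch likes.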